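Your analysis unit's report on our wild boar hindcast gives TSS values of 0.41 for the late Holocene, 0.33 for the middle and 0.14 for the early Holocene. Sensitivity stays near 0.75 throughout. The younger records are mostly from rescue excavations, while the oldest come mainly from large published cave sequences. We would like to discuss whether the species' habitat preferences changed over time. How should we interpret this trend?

The trend more likely reflects the change in your sources than a change in boar preferences. Since TSS is sensitivity plus specificity minus one, specificity falls from about 0.66 to 0.58 to 0.39. The model recovers boar finds equally well throughout, but older sites without boar are more often predicted suitable. Use of different habitats would usually lower sensitivity too.

Caves often sample rocky terrain and selective hunting, so even large assemblages can lack boar that lived nearby. Species-rich sites may also lie mostly in areas predicted suitable, leaving your early sample with few easy absences, though that would often raise sensitivity too. Alternatively, boar may not yet have recolonised all suitable areas, or the early climate layers may overpredict suitability.

First, recalculate specificity for caves and open sites separately within each period, matching region, assemblage size and species richness where possible. Keeping only rich sites may lower the younger scores, so judge by whether the gap between periods closes. Bootstrap by site, because layers from one sequence are not independent. If the trend disappears within site types, sampling is the likely explanation. If it persists, map the false positives. Clustering far from refugia suggests delayed colonisation, while improvement under a second climate reconstruction implicates the layers.

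If there are too few early open sites to compare, emphasise the stable sensitivity and state that period and site type are confounded. We would argue for changed preferences only if a niche overlap test, using comparable sites and climates available in all periods, supported it.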